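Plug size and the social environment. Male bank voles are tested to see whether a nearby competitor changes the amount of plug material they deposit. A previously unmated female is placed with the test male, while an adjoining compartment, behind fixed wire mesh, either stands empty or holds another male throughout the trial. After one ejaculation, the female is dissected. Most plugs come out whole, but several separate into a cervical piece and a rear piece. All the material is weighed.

Add the masses of the pieces and assign the total to the test male, just as you would the mass of a whole plug.

Ownership becomes a problem when two males have ejaculated in the same female. The cervical piece can then contain material from both, however neatly it separates from the rest, and weighing cannot recover their individual contributions. In this design, the competitor stays behind mesh and the female has no earlier mate. His presence might influence how much the test male deposits, which is the question being asked, but he contributes no material himself.

Recover all the fragments and weigh them promptly, using the same handling in both treatments so that drying does not create a difference. Note which plugs broke, and keep them in the analysis. Then compare total plug mass between trials with and without a neighbour, accounting for male identity if males were tested more than once. Each total is already a direct measurement from a single mating, so there is no need for isotope labelling, further matings or a proxy for plug size.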